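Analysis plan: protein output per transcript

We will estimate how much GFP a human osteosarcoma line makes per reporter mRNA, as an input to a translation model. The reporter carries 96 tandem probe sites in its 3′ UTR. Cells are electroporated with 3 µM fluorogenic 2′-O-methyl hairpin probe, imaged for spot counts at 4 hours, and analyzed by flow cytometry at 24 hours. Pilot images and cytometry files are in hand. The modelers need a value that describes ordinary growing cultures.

A 2′-O-methyl beacon bound to tandem 3′-UTR sites can raise its target's mRNA and protein, depending on dose and cell line. Both terms of our ratio could therefore be inflated at 3 µM, and the errors need not cancel.

We will first titrate from 0.05 to 5 µM, fix at 5 hours, and perform coding-region single-molecule FISH. After matching spots in three dimensions, we will find where matched/FISH spots levels off, using two-color FISH as the benchmark.

That agreement cannot exclude perturbation, because both labels count the same pool. We will therefore separately compare mRNA by quantitative RT-PCR and GFP by flow cytometry with cells electroporated without probe, at 4 and 24 hours.

The model input will come from the lowest plateau dose that changes neither, with counts adjusted for missed transcripts. We expect 0.4-0.8 µM to suffice, whereas about 1.6 µM or more can raise expression. These limits rest on little evidence, so our own controls will decide. Until then, the pilot values stay out of the model.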